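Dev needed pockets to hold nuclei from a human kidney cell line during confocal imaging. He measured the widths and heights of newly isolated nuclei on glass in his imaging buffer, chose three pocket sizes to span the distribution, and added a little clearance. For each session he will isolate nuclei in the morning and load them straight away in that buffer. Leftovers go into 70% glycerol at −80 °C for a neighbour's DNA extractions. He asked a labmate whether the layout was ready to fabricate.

A hurried review that scaled these pockets down for freezer shrinkage would make them too tight. That allowance matters when fresh dimensions are applied to isolated nuclei stored at −80 °C in 70% glycerol, which can remain roughly a quarter narrower and a third shorter after dilution. Dev loads his nuclei on the morning he isolates them, and the frozen leftovers never enter the device. The nuclei he measured therefore have the same history as those he will use. His dimensions stand, and he can send the layout for fabrication as drawn.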